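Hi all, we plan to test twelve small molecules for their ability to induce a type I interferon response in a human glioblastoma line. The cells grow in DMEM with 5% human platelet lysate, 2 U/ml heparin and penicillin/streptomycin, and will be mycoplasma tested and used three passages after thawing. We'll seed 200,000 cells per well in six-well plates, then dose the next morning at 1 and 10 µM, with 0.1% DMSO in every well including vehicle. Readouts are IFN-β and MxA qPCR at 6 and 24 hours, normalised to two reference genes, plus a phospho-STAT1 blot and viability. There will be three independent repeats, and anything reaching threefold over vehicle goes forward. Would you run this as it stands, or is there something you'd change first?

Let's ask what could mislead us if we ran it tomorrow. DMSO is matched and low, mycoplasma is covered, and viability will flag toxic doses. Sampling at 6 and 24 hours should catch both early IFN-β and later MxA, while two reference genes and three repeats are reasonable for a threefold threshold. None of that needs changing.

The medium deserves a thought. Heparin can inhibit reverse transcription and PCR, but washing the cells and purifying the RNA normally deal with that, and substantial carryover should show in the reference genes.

Lysate might also alter basal signalling, so we should ask whether our design would reveal that if it happened. Every well contains lysate, and normalising to vehicle sets its value to one whether the pathway is resting or already active. All three repeats would share the bias, and a strong positive control could still work. We would only see it by including cells grown without lysate.

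Nothing in the plan tells us that such an effect exists. It takes experimental data on this supplement to know that it can activate interferon signalling in glioblastoma cells by itself, raising IFN-β, MxA and phospho-STAT1 with no compound present. That would distort the very ratio we use to select hits, although the evidence is too narrow to predict by how much in our line.

So we shouldn't run it as it stands. At the first passage after thawing, we split off a culture into 10% fetal bovine serum without heparin and give it two or three passages to adapt. We then measure the three readouts in unstimulated cells from both media at 6 and 24 hours, using the serum culture as the common reference. We screen in serum once its baseline is low and steady, extending the adaptation if necessary and keeping the doses and threefold threshold.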